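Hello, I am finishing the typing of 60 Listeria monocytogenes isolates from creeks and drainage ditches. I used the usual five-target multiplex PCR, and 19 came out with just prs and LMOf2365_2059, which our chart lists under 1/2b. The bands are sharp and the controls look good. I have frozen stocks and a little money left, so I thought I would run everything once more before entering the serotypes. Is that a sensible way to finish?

Spend the money on confirming those 19 independently. Surface water can carry a 4b clone, ST782, that lacks LMOf2365_1900, as well as 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both give your two bands however often you repeat the PCR.

Sequence the isolates and cluster their core genomes with serotyped references, checking the clone because ST782 and true 1/2b share lineage I. Alternatively, order full serology, including both O and H antigens. Enter serotypes from those results, and list any isolate left unchecked as "PCR profile IIb, serotype unconfirmed."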